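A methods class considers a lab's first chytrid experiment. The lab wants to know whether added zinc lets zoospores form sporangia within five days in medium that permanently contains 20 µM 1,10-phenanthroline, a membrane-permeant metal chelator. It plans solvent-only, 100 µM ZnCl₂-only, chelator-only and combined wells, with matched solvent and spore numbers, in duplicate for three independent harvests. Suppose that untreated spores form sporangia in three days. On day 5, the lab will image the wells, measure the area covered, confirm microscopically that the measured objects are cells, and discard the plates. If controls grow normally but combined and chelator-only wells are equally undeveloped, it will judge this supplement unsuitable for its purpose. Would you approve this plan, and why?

The decision at stake is narrow: whether this zinc supplement permits sporangia to form within five days while the chelator remains present.

In the combined wells, zinc exceeds phenanthroline fivefold, so it should occupy most of the chelator and leave a surplus, although the medium will bind some. That surplus could be toxic. The zinc-only wells carry at least as much unchelated zinc, however, and would expose this. The zinc and phenanthroline complex might itself be harmful, or residual chelator might enter cells and withhold another metal. Either would obscure the mechanism, but both would be real failures of the supplement in the required medium.

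The zoospores must next settle, encyst and grow. They might die early or merely arrest, and the images may not distinguish those fates. A washout would address reversibility, but the intended medium always contains chelator, so recovery after its removal could not change the decision. Similarly, discarding the plates loses any development after day 5, which already falls outside the lab's requirement.

By imaging day, untreated cells will have had two days beyond sporangium formation and may have released another generation. Their area could therefore exaggerate the gap between normal growth and partial rescue. Yet rejection depends on combined wells being as undeveloped as chelator-only wells, a comparison unaffected by overgrown controls. Zinc precipitates could also add apparent area, but the planned microscopy separates deposits from cells and would show whether those cells had become sporangia.

Solvent effects and unequal inocula are handled by matching, while three independent harvests make it unlikely that one poor batch determines the outcome. If this chelator dose fails to inhibit the organism, the chelator-only wells will reveal that directly.

None of these possibilities undermines the stated judgment. A negative result would leave open whether zinc is needed for development or whether another dose might work, but the lab claims neither. The plan can be approved as written, with high confidence.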